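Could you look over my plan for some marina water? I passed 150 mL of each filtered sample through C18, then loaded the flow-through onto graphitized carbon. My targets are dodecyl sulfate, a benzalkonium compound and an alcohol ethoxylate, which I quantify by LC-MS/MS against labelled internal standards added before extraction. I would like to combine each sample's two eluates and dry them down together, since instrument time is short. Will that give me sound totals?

Yes, go ahead and combine them. Eluates from these cartridges need to stay apart when surfactants are measured with dyes, because anionics then mask cationics, and cationics raise the cobalt thiocyanate response used for nonionics. You are identifying compounds by retention time and mass, so there is no dye reaction to disturb.

Dry the pooled eluate, redissolve it in a known volume, and quantify each target from its peak area ratio to its internal standard. Divide the amount found by the 150 mL sampled, and include your usual procedural blank and matrix spike.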